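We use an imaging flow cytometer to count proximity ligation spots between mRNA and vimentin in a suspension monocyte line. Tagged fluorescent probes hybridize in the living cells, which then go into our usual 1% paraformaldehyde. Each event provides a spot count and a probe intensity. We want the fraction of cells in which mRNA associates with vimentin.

A quick gate could score cells with real contacts as negative. Roughly, spots = labeled contacts × detection efficiency + background. Paraformaldehyde can lower that efficiency, even in cytoskeletal buffer, without dimming immunofluorescence. Because RNA labeling precedes fixation, choose the fixative for vimentin: methanol for 10 minutes, then acetone for 2 minutes. This should raise spot counts while preserving probe signal. The benefit is unverified in suspension cells, so compare both fixations by spots above their untagged-probe backgrounds, and check probe intensity before setting gates.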